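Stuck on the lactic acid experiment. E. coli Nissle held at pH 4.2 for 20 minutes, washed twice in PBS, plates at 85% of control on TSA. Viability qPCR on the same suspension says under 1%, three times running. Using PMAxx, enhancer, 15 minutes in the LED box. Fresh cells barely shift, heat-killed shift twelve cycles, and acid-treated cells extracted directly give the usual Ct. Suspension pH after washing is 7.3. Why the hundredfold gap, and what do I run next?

The enhancer is the likeliest cause. Lactic acid disrupts the outer membrane, and that injury can persist after washing, so the enhancer may let PMAxx into cells that would recover on TSA. Fresh and heat-killed controls don't test this.

Next, split acid-treated, fresh and heat-killed suspensions into no dye, PMAxx alone, enhancer alone and both. Plate the no-dye and enhancer-only tubes after illumination. If PMAxx alone matches your counts, drop the enhancer, provided heat-killed cells still shift well. Fewer colonies with enhancer would mean it actually kills injured cells.

If the gap persists without enhancer, try 10 µM dye and 30 minutes of recovery in TSB at 37°C before washing and staining, checking that counts haven't risen. Failing that, use TSA for survival, with parallel MacConkey counts to estimate injury.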